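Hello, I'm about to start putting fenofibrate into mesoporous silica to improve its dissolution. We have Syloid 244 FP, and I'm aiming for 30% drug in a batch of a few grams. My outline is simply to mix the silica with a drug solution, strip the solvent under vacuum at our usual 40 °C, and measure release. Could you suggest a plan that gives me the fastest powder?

Change how you take the solvent off. Your usual cool vacuum setting makes this powder release markedly more slowly than boiling at atmospheric pressure does, and it has more influence on initial release than your choice of solvent.

Work in ethyl acetate. Run the rotary evaporator at 77 °C and 50 rpm, vented to the air, and give it up to 30 minutes for the liquid to vanish. Keep the pump off throughout that stage. When you can see no more liquid, finish with half an hour below 10 mbar, and then measure dissolution.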